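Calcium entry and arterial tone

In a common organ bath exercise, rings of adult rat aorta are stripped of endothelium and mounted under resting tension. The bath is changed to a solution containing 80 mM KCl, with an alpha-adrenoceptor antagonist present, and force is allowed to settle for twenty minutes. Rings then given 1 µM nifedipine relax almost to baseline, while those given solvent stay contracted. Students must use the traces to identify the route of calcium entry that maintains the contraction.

Express the fall in force as a fraction of the established contraction: relaxation (%) = 100 × (plateau force − force after drug) / (plateau force − resting force). Read the solvent traces at matching times, average the rings within each rat, and compare treatments across animals. Nearly complete relaxation confined to the nifedipine rings indicates that L-type channels maintain the tone.

Such direct reasoning is less secure in rhythmically active organs, including the renal pelvis. Their cells repolarise between events, which weakens dihydropyridine binding and can restore T-type channel availability. Continued activity might then reflect poorly blocked Cav1.3, and silence under a drug such as isradipine might partly reflect T-type inhibition. Those preparations call for graded doses of several dihydropyridines and a selective T-type agent.

The aortic rings, however, have spent twenty minutes continuously depolarised. Their T-type channels are largely inactivated, and their dominant L-type channel, Cav1.2, is in the state that nifedipine blocks most effectively. One antagonist with its solvent control is adequate for this exercise, and the conventional conclusion stands.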